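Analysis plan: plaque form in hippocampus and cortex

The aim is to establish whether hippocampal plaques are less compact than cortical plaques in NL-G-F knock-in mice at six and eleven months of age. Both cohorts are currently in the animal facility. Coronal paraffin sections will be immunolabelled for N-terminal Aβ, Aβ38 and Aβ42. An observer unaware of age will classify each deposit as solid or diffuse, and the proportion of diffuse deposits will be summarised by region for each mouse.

Classification will use tissue immersed in Davidson's fluid for one day immediately after saline perfusion, with four minutes of 98% formic acid retrieval on dewaxed sections. Routine paraformaldehyde is unsuitable because, combined with formic acid, it can make these plaques look diffuse and smear Aβ38, inflating our outcome. Davidson's yields solid plaques in this line. As the supporting evidence is qualitative, a few mice per age will also supply one paraformaldehyde hemisphere for imaging at matched settings. Diffuseness that differs between a mouse's hemispheres according to fixative will be attributed to preparation.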